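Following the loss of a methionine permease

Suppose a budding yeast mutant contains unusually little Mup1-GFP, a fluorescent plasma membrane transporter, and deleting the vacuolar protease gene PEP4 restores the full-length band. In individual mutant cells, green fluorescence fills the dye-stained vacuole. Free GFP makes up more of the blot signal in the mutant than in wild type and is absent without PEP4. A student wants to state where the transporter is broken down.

The straightforward reading is correct. Recovery after PEP4 deletion leaves the site of destruction open when nothing shows that the protein reaches the vacuole. That happens with the overexpressed adaptor Aly2-GFP in yeast lacking the phosphatase Sit4, where the restored protein lies in the cytoplasm.

Here, however, the transporter visibly enters the vacuole. It also sheds its protease-resistant GFP tag only when Pep4 is present, and the released share is greater in the mutant. Delivery and breakdown are both accounted for. The student should report that Mup1-GFP is degraded in the vacuole.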